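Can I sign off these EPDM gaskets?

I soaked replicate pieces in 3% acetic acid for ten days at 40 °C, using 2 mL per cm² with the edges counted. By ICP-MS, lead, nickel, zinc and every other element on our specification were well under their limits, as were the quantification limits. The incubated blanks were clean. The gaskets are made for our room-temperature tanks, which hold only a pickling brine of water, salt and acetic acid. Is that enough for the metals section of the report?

The liquid that pulls the most metal from an elastomer varies with the element and the formulation, so a result applies to the foods that its simulant represents. This causes trouble when an acid pass is used to approve a part for dairy products or alcoholic drinks. Those uses also need 50% ethanol, which can release much more lead or nickel, and each element is then judged on the larger value.

Your tanks hold only pickling brine, which is acidic and aqueous. Acetic acid is the appropriate simulant, and an ethanol soak would address a use these gaskets do not have. Ten days at 40 °C is the condition for contact beyond a day, and your blanks and quantification limits support the readings.

Go ahead and sign off the metals section. List each element's acid result beside its limit, give the time, temperature and area-to-volume ratio, and state that the pass covers acidic, aqueous foods. With nothing near a limit, you have no borderline result to repeat.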